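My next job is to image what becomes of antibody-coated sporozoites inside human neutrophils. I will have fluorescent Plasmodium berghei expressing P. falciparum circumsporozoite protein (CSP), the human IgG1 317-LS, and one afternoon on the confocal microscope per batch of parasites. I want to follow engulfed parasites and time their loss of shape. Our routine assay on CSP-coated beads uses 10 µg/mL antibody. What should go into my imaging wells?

Copying the bead dose is tempting, but I need parasites that are alive when engulfed. 317-LS kills sporozoites directly at 500 ng/mL and does so robustly at 10 µg/mL, so I could end up filming the disposal of dead ones.

I also don't need that much. Beads give clear uptake above 1 µg/mL and very little below 100 ng/mL, but neutrophils take up these live parasites robustly at 5 ng/mL. That is my starting dose, although I can't assume it is the best one.

I will spin 10,000 sporozoites with antibody at 2,500 g for 7 minutes and shake them for 25 minutes at 37°C. Without washing, I will add 10,000 neutrophils, spin at 2,500 g for 5 minutes and incubate for another 25 minutes. I should keep those spins even though they are awkward for imaging. Dense native CSP might explain the sensitivity, but so might spinning the parasites onto the cells and skipping the wash.

Matched wells will get the N297G version, which still coats the parasite but cannot drive uptake. My assay is working if uptake clearly exceeds theirs.

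Before spending many parasites, I will run beads and sporozoites side by side at 0, 5, 100 and 1,000 ng/mL, all by the steps above. Donor, volume and target count will match, N297G will be included, and I will check viability at the higher doses. If both targets respond at 5 ng/mL, I will suspect handling and hold it fixed. If parasites need more antibody, I will move my range up.

If they respond at 5 ng/mL, I will try 125, 25, 5, 1, 0.2 and 0.04 ng/mL, with 1 µg/mL as a bead-active reference, and adjust afterward. I will then image at a low dose that clearly beats N297G and leaves the parasites viable.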